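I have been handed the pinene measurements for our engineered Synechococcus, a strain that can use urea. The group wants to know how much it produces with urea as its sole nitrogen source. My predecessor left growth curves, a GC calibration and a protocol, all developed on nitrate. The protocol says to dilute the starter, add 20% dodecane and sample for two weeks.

Those curves only tell me about solvent tolerance on nitrate. Dodecane can stunt dilute Cyanothece on urea while sparing it on nitrate. I don't know whether our organism shares that weakness, so I need to check.

I'll run triplicates on both media, overlaid immediately, after 72 hours or never, and divide overlaid growth by the matching solvent-free growth. If early exposure hurts, three days of waiting should help, since sparse cells probably make little pinene and a poor start reduces later output. Total pinene recovered per culture volume will settle my schedule.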